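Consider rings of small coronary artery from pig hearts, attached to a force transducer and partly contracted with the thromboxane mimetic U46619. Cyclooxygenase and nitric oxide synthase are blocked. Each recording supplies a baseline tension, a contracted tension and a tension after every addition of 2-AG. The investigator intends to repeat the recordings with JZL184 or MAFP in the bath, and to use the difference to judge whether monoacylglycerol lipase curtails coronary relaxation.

Let B be baseline tension, C contracted tension and T current tension. Percentage relaxation is R = 100 × (C − T)/(C − B). This expression counts every fall in tension, whatever its cause.

Suppose the inhibitor itself removes a fraction d of active tone during the curve, and 2-AG independently removes a fraction r of the rest. Then T − B = (C − B)(1 − d)(1 − r), so R = 100 × [r + d(1 − r)].

Thus R can rise while r stays unchanged. Tone lost before C is read instead shrinks the denominator, and extra constrictor restores force without removing the drug's action. A clean comparison requires d near zero, which the customary 1–10 µM cannot be assumed to give.

Covalent inhibition, however, accumulates with time. We can therefore trade concentration for incubation, and the procedure follows.

1. Begin with 300 nM JZL184 or 30 nM MAFP for 40 minutes. These enhance 2-AG responses in rat mesenteric arteries, where more may cause direct relaxation. Those thresholds are poorly documented and may differ in pig coronaries.
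2. Estimate d by following contracted rings with inhibitor alone against vehicle for a whole curve's duration. Reduce the concentration until they match. Everything else depends on this step.
3. Apply cumulative 2-AG, from 1 nM to 10 µM, and calculate R. Compare pEC50 where plateaus exist, and otherwise compare areas under the curves.
4. Seek enhancement with both inhibitors, since MAFP has other hydrolase targets, and check that anandamide responses are not enhanced.
5. Test the pathway with 3 µM capsazepine, or 30 minutes of 10 µM capsaicin followed by washout. The rat response needs sensory nerve TRPV1, but this one may not.
6. If R does not increase, prolong incubation or verify inhibition before adding more. Incubate arterial homogenate with 1 µM deuterated 2-AG for 20 minutes, then quantify 2-AG plus 1-AG by mass spectrometry. Effective inhibition preserves more than vehicle does.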